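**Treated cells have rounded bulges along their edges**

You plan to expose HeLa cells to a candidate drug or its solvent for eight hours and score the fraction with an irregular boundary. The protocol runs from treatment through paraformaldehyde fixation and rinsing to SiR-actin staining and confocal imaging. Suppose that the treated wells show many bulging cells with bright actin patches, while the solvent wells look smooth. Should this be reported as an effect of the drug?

The usual approach is to stain with SiR-actin and attribute changes in outline to the treatment, and its flaw appears when the cells are stained alive. Living HeLa cells develop blebs and bright actin aggregates within six hours of receiving even 100 nM SiR-actin, and faster with verapamil. In that setting the label creates the features being scored, and SiR-XActin is the better choice.

In this protocol, paraformaldehyde comes before the stain. The cells spend their eight hours with drug or solvent alone, and their shapes are fixed before any probe reaches them. However SiR-actin acts on living cells, it cannot have produced these bulges. It also stains fixed cells without forming accumulations, so the bright patches reflect actin that was already there.

The ordinary reading therefore holds. Keep the SiR-actin protocol, count the fraction of bulging cells in each well, and report the increase over the solvent wells as an effect of the drug.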